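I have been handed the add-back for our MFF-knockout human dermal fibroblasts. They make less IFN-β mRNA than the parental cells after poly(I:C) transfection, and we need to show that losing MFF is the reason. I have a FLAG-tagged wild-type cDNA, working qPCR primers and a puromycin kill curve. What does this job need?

Most people would select a stable line and check the FLAG band. But stably expressed Mff can become excessively phosphorylated at its AMPK site, and MAVS signaling needs the unphosphorylated form. I could get plenty of protein, restored fission and no IFN-β rescue.

So I will transfect transiently, using 1.25 µg per well of a six-well plate, with equal empty vector for parental and knockout controls. After about 24 hours, I will transfect well-fed cells with 1 µg/mL low-molecular-weight poly(I:C), leaving some wells unstimulated, and collect RNA eight hours later. I want IFN-β above the empty-vector knockout and punctate MAVS staining.

My key validation is the ratio of phosphorylated to total Mff, which should be near the parental ratio. First I must locate the equivalent of serine 146 in our human isoform. If we need a permanent line, I will change that serine to alanine, accepting the loss of normal AMPK control.

The evidence is limited to mouse fibroblasts, so I will blot a selected wild-type pool too before assuming that human cells behave alike.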